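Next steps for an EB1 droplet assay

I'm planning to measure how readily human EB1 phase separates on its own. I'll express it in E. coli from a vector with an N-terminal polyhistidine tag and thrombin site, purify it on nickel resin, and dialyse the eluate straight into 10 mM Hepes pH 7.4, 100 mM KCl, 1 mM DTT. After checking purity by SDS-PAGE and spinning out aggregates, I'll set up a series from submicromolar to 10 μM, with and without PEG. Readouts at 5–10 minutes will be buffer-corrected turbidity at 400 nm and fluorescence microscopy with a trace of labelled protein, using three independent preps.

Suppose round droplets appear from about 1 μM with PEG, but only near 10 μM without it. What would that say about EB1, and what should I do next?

Round droplets with rising turbidity would be consistent with phase separation, and a roughly tenfold lower threshold with PEG fits crowding favouring weak attractions between molecules. However, your protocol goes from nickel resin to dialysis without a thrombin step, so the protein forming those droplets is His-tagged EB1.

Could such a short addition matter? The tag and linker typically add roughly 20 residues to EB1's 268, and each dimer carries two copies. That is often harmless in a binding assay, but a phase boundary depends on the sum of many weak contacts, and a few extra ones can move it severalfold. EB1 has a basic microtubule-binding surface, a disordered linker and an acidic tail, and 100 mM KCl leaves their electrostatic interactions significant. Histidines are mostly neutral at pH 7.4, but they can still make aromatic contacts and bridge molecules through nickel leached from the resin, while the thrombin site adds an arginine. I would suspect that the tag favours condensation, although the size of the shift needs measuring.

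This matters because the threshold is the quantity you want. Without PEG it already sits at the top of your range, so even a twofold shift could mean seeing no droplets at all. Three preps won't reveal the problem, since all carry the tag.

Next, cleave part of each prep with thrombin, remove the tag and uncut protein on nickel resin, remove the protease, and gel-filter into the assay buffer. Confirm cleavage by SDS-PAGE, and use cleaved protein for the fluorescent tracer too. Compare it with similarly processed tagged protein, with and without PEG, extending above 10 μM and checking for droplet fusion and dissolution on dilution.

For now, the result would show that tagged EB1 condenses and that PEG helps. Whether EB1 itself does so at these concentrations must come from the cleaved protein.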